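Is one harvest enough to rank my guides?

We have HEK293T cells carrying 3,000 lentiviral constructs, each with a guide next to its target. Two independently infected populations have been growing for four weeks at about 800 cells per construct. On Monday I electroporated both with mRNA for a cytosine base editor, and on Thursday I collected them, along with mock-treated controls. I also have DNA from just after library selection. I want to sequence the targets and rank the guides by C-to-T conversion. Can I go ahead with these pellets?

The usual approach is to take one endpoint and count the edited fraction, and its weakness is that this fraction also reflects which cells have multiplied. That matters when dividing cells express a cytosine editor continuously. From about three weeks, measured editing can drop and replicates can separate, possibly because cells with little editor activity outgrow the rest. Such screens call for a time course and pooled reads from a stable period, provisionally days 10–17.

Your editor arrived as mRNA three days before collection. During the preceding four weeks, the cells had no editor to select against, so the age of the cultures does not raise this problem. Three days is a normal harvest time for transient delivery. Go ahead with your pellets.

1. Extract the DNA and amplify the targets, using enough template to preserve your coverage. Keep the two populations separate.
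2. Retain guides with at least 100 reads in each sample you will compare, since small counts give unstable fractions.
3. Divide C-to-T reads by total reads at each cytosine, concentrating on protospacer positions 4–8. Use the mock controls to spot synthesis errors and sequencing background.
4. Compare the populations at each position. Look at mean squared differences as well as correlation, because values can correlate well while differing in size.
5. If they agree, merge their counts.
6. Sequence guides and targets together in your early DNA to find each guide's correctly paired fraction. Lentiviral recombination mismatches some pairs however the editor is delivered. Calculate efficiency as edited reads / (total reads × correctly paired fraction).
7. Rank the guides on the corrected values, and report them as editing three days after electroporation.

There is no need to grow the cells for additional harvests.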